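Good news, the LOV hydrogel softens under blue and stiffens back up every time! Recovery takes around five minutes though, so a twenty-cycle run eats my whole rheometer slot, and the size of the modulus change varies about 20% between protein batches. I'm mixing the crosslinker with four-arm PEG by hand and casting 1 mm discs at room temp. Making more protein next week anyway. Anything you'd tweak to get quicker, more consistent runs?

Nice result! Since you're making protein anyway, I'd try a faster-cycling mutant and match batches by flavin content.

1. If yours is AsLOV2, make V416T and a second fast mutant, such as T418S, alongside the current version. They recover in seconds in solution, but need brighter light for the same softening. Recovery mutations can also leave the switch partly on in the dark, or speed it up much less in a fusion. That varies by construct, so compare dark modulus, softening and recovery time with your current gel.

2. For the existing protein, try running at 30 to 37 °C with a solvent trap, which often speeds recovery two- to threefold. A few millimolar imidazole also accelerates some LOV domains, so remove leftover elution buffer consistently.

3. Add excess FMN during purification, remove the unbound flavin, and compare A447/A280 between batches. Protein without flavin can crosslink but won't switch.

4. Keep the ratio of reactive groups fixed and mix cold for a set time. If you use thiol-maleimide coupling, check free thiols with Ellman's reagent and work near pH 6.5 so mixing finishes before gelation.

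5. Try 0.3 to 0.5 mm gels, cast directly on the rheometer, for more even illumination and contact. Report the change as a fraction of dark modulus.

Before committing to a mutant, follow absorbance recovery at 450 nm in a gel. If it's much quicker than the modulus recovery, the network is limiting and thinner gels or warmth are better bets. Three casts from one batch will also show how much of that 20% comes from mixing.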